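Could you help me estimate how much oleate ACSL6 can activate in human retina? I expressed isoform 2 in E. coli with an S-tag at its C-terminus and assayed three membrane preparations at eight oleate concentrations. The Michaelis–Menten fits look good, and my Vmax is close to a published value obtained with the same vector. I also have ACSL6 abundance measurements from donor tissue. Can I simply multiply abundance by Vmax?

ACSL6 with a short C-terminal tag can give clean, saturable kinetics while being about tenfold less active per enzyme than an N-terminally tagged version. The extra residues probably hinder the small C-terminal domain from closing to form the catalytic site. Your calculation could therefore badly underestimate capacity, and the published value may share the error. Rebuilding the construct matters most.

1. Encode a start codon, hexahistidine tag, short linker and full-length ACSL6, with a stop immediately after the last native residue.
2. Leave the N-terminal segment intact, since removing it can change velocity or apparent oleate affinity.
3. Prepare untagged enzyme, empty vector and your existing construct alongside it. Use separate cultures, because C-terminally tagged ACSL6 can suppress active enzyme in the same cell.
4. Quantify every construct with one antibody against ACSL6 itself, adding the monomer and dimer bands near 70 and 140 kDa.
5. Hold Triton X-100 near 0.1 mM, since about 1 mM costs half the activity. Titrate ATP within 1–20 mM, as a large excess inhibits.
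6. Stay below 20% substrate conversion. Calculate specific activity as (sample rate − empty-vector rate) / ACSL6 amount, then fit Vmax and Km for each construct.
7. Confirm that the N-terminally tagged and untagged parameters agree before multiplying by retinal abundance. Otherwise, use the untagged values.

Please do not just multiply your present Vmax by ten. That figure rests on thin evidence, which does not separate tag position from tag identity or Vmax from Km, and does not prove N-terminal tags harmless. Findings from other labs are also mixed. Your side-by-side measurements will show whether the loss occurs in your system.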